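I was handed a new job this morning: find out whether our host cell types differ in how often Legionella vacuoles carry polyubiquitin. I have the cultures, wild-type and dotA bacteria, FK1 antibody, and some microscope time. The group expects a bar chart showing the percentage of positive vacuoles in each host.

Counting rings assumes I can see them. FK1 binds cytosolic polyubiquitin as well, so a bright host could score falsely low. Equal uptake, repeats, and clean secondary-only slides would not exclude that.

Still, I will begin with intact cells. Mouse bone marrow-derived macrophages and U937 cells usually work, at roughly 55–80% positive for wild type. Labs have had different experiences with U937 masking, and Kc167 is unsettled, so I need my own check. My deciding question is whether wild type and dotA are plainly different in each host. If so, I score intact cells and isolation is optional.

I will also compare cytosols at identical, unsaturated settings, using contrast = (rim mean − adjacent cytosol mean) / cytosol standard deviation. Would my good rings show against the brightest host?

If background buries the positive control, I will break cells gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide to block deubiquitinases, watching breakage under the microscope. A slow spin removes nuclei and unbroken cells. I then spin the postnuclear supernatant onto coated coverslips, fix, and stain.

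Every host gets the same treatment. I will pick vacuoles without looking at ubiquitin, require a membrane marker to exclude bare bacteria, and score at least 100 per replicate with a cutoff set from dotA.

The formula, buffer, and handling checks are general practice rather than a validated protocol. I need my low-background host to score similarly before and after isolation, and dotA to remain negative.

If a gap closes, masking probably caused it. If it survives, I will look into membrane damage, timing, ubiquitination, and loss of fragile vacuoles. Finding masking would not itself prove equal recruitment. While any positive control is obscured, I will write "could not be reliably assessed in intact cells" in place of that bar.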